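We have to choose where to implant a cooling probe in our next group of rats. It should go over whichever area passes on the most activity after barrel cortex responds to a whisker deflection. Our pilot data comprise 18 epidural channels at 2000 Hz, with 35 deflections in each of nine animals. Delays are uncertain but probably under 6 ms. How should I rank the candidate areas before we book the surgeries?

Base the ranking on General Linear Kalman Filter fits to individual deflections. Pooling trials into one fit at 2000 Hz with customary constants can create false senders despite an excellent fit, and you could end up cooling the wrong area.

Use twelve lags to cover 6 ms, with both adaptation constants at 0.02. From each deflection's lag matrices, compute A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000), then the squared partial directed coherence from j to k, |A_kj|² / Σ_m |A_km|². Average over deflections and your band, and total each channel's flow to the others.

Use barrel cortex as your positive control. Bootstrap its peak advantage over the runner-up across rats and require a 95% interval above zero. Its latency should be credible, and its known targets should receive more than equidistant electrodes do.

If that passes, rank the remaining areas by their subsequent outflow, leaving room in the window for this method's delayed peaks. The settings are only starting points, so book surgery once the same candidate wins at nearby orders and with constants up to 0.05.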